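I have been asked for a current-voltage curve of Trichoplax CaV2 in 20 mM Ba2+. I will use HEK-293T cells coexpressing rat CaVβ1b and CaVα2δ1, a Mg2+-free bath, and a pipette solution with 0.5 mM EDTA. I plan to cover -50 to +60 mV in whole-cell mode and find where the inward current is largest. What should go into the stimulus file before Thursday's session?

Normally I would climb through the voltages with a rest between sweeps, but that would distort this curve. Although this channel is stable in Ca2+, its Ba2+ peaks shrink with successive pulses, even after 60 s at -100 mV, so each point would reflect order as well as voltage. A 50 ms prepulse to -200 mV stops that loss. I should expect the steady current to be smaller than an initial Ba2+ response without it. I will hold at -100 mV, rest 30 s between sweeps, and put that prepulse immediately before every test step.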